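In some cells, fluorescently tagged parkin gathers on damaged mitochondria in just one or two bright spots. An inhibitor can shrink and dim those spots while leaving their number unchanged. Counting misses the effect, because a spot scores as one however much it contains.

Neuroscientists can also undercount when they sort neural responses into clusters to learn how many quantities the brain is tracking. Related quantities probably merge into a shared cluster. The common thread is logical: the number of objects a method distinguishes may be smaller than the number of things present.

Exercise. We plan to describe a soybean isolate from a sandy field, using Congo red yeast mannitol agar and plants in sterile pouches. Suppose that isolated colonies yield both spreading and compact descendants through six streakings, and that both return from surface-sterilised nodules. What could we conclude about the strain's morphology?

Solution. Both tests treat a visible object as having a single source. If sources can stay together, repeating the test merely preserves the grouping. The colony and nodule correspond to the spot or cluster, and the hidden units are bacterial lineages. We risk describing two organisms as one dimorphic strain.

We could report only two colony types, with purity unresolved. Different bacteria can withstand streaking together, probably in clumps, and even a non-nodulator can share a nodule.

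To decide, vortex a colony at maximum speed for five minutes in dilute sodium deoxycholate, at a level that leaves both types alive. Dilution-plate, allow at least a week, then restreak and fingerprint several of each type. Describe genetically distinct, true-breeding lines as separate strains. Consider dimorphism if the types match genetically, especially if dispersed cells still regenerate both.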